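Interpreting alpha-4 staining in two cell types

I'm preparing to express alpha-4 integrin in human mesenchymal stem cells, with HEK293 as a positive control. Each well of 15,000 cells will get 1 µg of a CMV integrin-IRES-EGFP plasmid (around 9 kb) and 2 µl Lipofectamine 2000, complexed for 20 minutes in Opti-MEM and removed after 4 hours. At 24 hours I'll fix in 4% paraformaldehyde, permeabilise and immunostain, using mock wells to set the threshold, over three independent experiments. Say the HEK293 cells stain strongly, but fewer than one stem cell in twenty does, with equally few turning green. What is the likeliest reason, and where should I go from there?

Strong HEK293 staining shows that the plasmid, the complexes and the antibody work. In the stem cells, EGFP and integrin are equally scarce, which points to a failure before either protein is made. A problem specific to integrin folding or detection would tend to leave green cells without staining.

Could the 9 kb construct be responsible? Larger plasmids do transfect less efficiently, but this is a routine size, and blaming it would require these cells to take up small plasmids readily. Human mesenchymal stem cells usually lipofect poorly even with small reporters, because they divide slowly and little DNA escapes endosomes and reaches the nucleus. A smaller plasmid might raise the percentage somewhat, but most cells would probably remain negative.

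The likeliest reason is therefore inefficient plasmid delivery to the stem cell nucleus. Change the delivery method: use integrin mRNA or nucleofection for transient expression, or a lentiviral vector for lasting expression, and then confirm surface alpha-4 by flow cytometry on unpermeabilised cells.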